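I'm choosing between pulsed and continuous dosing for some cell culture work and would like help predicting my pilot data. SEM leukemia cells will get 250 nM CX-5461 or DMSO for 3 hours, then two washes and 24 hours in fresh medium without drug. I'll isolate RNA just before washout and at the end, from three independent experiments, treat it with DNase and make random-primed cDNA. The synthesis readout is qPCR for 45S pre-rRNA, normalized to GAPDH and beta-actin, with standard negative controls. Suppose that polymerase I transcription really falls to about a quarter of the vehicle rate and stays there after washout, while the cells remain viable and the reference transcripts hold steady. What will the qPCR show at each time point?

Using 45S abundance as a measure of synthesis relies on the precursor being short-lived, so that its level follows the rate at which it is made. The assay was established in proliferating mammalian cells, where the leading end of the 5′ external transcribed spacer is removed and degraded within minutes to tens of minutes. SEM cells are that kind of material, and three hours allows several turnovers. Random priming also suits this non-polyadenylated RNA. The amplicon does need to lie in the spacer, ideally across the first cleavage site, since mature 18S or 28S sequence would barely change.

I would consider whether the drug could slow processing as well, allowing precursor to linger and hide the inhibition. Its lifetime would have to double to turn a quarter into a half, and quadruple to erase the effect. CX-5461 acts mainly on transcription at this dose, so a modest shift is plausible, but masking on that scale is unlikely.

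Ribosomal DNA is another possible source of signal, because it has hundreds of copies and the amplicon cannot span an intron. However, 45S is abundant even after a fourfold fall, and you are using DNase. A no-RT control five or more cycles later than the treated sample would put the DNA contribution at about 3% or less.

You should see 45S at roughly 25% of time-matched DMSO both just before washout and 24 hours later. With efficient amplification, that means a Ct about two cycles later, unchanged GAPDH and beta-actin, and a ΔΔCt near +2 at each point. The level should neither rebound nor keep falling, because the pool has already settled to the lower synthesis rate. That result would show that the pulse gives sustained suppression for at least a day.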